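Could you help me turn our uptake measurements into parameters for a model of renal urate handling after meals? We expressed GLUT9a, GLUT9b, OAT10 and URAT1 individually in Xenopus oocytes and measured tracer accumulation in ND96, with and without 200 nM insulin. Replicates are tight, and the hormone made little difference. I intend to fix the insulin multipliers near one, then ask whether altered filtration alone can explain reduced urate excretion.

Counts like yours arise when insulin acts on the frog cell's endogenous receptor, whose effect on transport depends strongly on the bath. ND96 supplies 2 mM K⁺, which can reproducibly flatten what would otherwise be a doubling or tripling. Fixing those multipliers at one could make your model blame filtration for a transport effect.

First, remeasure in ND96 and in 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Use the assigned solution throughout 30 minutes of insulin exposure and a linear uptake period, starting with 60 minutes at 25°C. Each solution needs vehicle and water-injected controls. Preload the exchangers with counter-anions and verify Akt phosphorylation. Expect URAT1 to remain unresponsive.

Next, tabulate background-corrected basal uptake B, stimulated uptake S, S/B and S − B by buffer. Potassium withdrawal moves baselines unevenly, so the largest ratio need not represent the most added flux.

Use that table to decide which transporters deserve an adjustable insulin term. Fit its magnitude to physiological data, because K⁺-free values cannot supply renal multipliers.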